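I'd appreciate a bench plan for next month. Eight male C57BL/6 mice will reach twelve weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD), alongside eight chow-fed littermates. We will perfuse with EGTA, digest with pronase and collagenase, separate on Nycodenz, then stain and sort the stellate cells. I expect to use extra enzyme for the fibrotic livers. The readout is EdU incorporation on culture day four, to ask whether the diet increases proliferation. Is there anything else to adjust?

Add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to every buffer after the EGTA perfusion, starting with your first mouse. Stellate cells prepared from CDAHFD liver without antibiotics are consistently contaminated with bacteria, although the same sterile care is enough for chow liver. The additions reduce that contamination and help protect cells that take twelve weeks to replace.

Before surgery, sterilize the perfusion line and pass the enzyme solutions through a sterilizing filter. Run plain EGTA buffer first. Then use the three drugs in the pronase and collagenase solutions, washes, Nycodenz, staining buffer and sorting buffer. Some of these might manage without, but which ones has not been established.

Prepare the littermates' cells with the same antibiotics. Any influence on proliferation is uncertain, so exposure must match between diets. Look for bacteria after sorting and on each day up to the EdU pulse, because treated preparations can still be contaminated.

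The evidence comes from mice like yours, though from one supplier, facility and diet formulation. The source remains unsettled, with both passage from the gut and entry during isolation possible.

Should you want antibiotic-free isolations later, pilot them on several extra mice from each diet. Aseptically tie off and remove a small lobe before perfusing. Spread its homogenate, enzyme buffer from the line's outlet and a saline handling blank on blood agar, and examine the cells microscopically over a week without antibiotics. A positive blank means repeating, and positive buffer means resterilizing and repeating. Liver growth well above chow, or bacteria in the cells alone, means keeping the drugs. If everything stays clean, you can omit them while maintaining those exact precautions and monitoring.

For next month's sixteen mice, make up the supplemented buffers.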